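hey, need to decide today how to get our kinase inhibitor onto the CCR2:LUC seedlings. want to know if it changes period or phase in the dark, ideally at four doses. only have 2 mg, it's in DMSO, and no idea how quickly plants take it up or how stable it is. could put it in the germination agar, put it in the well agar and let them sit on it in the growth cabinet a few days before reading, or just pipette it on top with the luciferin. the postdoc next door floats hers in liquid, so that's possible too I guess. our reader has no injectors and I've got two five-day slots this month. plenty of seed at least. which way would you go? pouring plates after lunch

I'd pipette it on top just before recording, so pour drug-free plates today. That uses little compound and gives you a known treatment time. In germination agar it could stunt development, and during days in the cabinet it could degrade. Extra light/dark cycles in the wells can also weaken and delay the subsequent dark rhythm, so a drug that merely prevented this would seem to advance phase.

Use MS with 3% sucrose to keep rhythms going in darkness, at a measured 160 µl per well in white plates. Give seedlings about seven days of 12 h light and 12 h dark on their growth plates, then transfer late on the day you start reading. Add 15 µl of 5 mM luciferin straight away. Just before that dusk, put 25 µl of inhibitor at eight times the final concentration onto each seedling, then seal, prick the film and read hourly.

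Without potency data, I'd try 1, 3, 10 and 30 µM, calculated over the full 200 µl. Sixteen wells per dose leaves 24 for vehicle and eight untreated, all scattered across the plate. Match DMSO across doses and vehicle, which means 0.3% final from a 10 mM stock. At a molecular weight near 400, the plate needs under 0.1 mg. Check the strongest dilution for cloudiness, and freeze the remaining stock in aliquots.

Fit from 24 h onwards, once the initial luciferin burst has settled. Peaks that drift further from the controls each cycle mean a period change, while a constant offset means a phase shift. Dimming alone could be toxicity or luciferase inhibition, so look at the seedlings afterwards.

Let that result decide the second slot. Repeat a clear period effect with doses around the active range. If you see a phase shift, treat two oppositely entrained sets together, because the response depends on time of day. If nothing happens, borrow your neighbour's floating method, which usually improves uptake, and go up to 100 µM if it dissolves, again with matched DMSO. An effect that fades suggests instability, so redose by hand on day two under dim green light, controls included.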